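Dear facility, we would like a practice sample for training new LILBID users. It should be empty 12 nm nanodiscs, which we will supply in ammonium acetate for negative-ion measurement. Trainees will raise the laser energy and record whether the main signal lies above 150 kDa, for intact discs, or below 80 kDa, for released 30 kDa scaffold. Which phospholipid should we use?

Involatile salt often spoils beginners' spectra, but your buffer avoids it.

Choosing a component that must come off can be misleading, because bonding groups probably matter little unless they lie at the contact. Scaffolds mainly touch lipid tails, and anionic headgroups add no retention. Dioleoyl phosphatidylcholine (PC), phosphatidylglycerol (PG) and phosphatidylserine each leave about twenty lipids. Smaller scaffolds and short saturated PG leave fewer, while PC stays high. Someone picking PC for sharp peaks would be disappointed.

That only causes trouble when the retained mass can blur the distinction being made. Twenty lipids weigh about 16 kDa, so your monomer remains well below 80 kDa, and far from an intact disc.

Use whichever bilayer lipid you routinely assemble. Ordinary dimyristoyl PC is fine, and the lipids it leaves on the scaffold won't change any trainee's answer.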